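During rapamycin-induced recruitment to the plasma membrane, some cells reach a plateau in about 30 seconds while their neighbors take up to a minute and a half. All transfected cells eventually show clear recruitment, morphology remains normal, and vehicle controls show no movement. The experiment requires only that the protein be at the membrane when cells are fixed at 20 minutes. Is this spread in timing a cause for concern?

No. A spread of 30 to 90 seconds is normal for rapamycin-induced recruitment, and even your slowest cells reach their plateau more than 18 minutes before fixation. The complex is effectively irreversible on this timescale, so the protein should stay at the membrane.

Neighboring cells differ in their amounts of anchor and cargo, their shape, and how quickly the drug reaches them. With clear recruitment in every transfected cell, normal morphology and negative vehicle controls, there is nothing to optimize.

Keep your current dose, leave rapamycin on until fixation, and fix the vehicle controls in parallel. Prewarmed 4% paraformaldehyde for 10 to 15 minutes usually preserves membrane localization well. If you also immunostain, permeabilize gently, for example with 0.1% saponin, because methanol or strong detergent can extract lipid-anchored proteins and make good recruitment look weak.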